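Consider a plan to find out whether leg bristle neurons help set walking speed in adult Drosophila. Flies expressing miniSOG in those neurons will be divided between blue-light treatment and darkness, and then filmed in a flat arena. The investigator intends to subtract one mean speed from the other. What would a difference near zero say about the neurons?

Start with wild-type speed, W, and treat each loss as additive. Transgene-free siblings walk at N = W − b, where b is the cost of their background. Dark carriers walk at D = N − c, where c is the cost of carrying the construct. Illuminated carriers walk at L = D − a − e, where a comes from ablation and e from light alone.

The planned subtraction gives D − L = a + e. Both b and c cancel, so it cannot reveal a slow control. Moreover, a measures only what the neurons still contributed before illumination. It could be zero because they had already stopped working.

C. elegans with miniSOG in touch neurons can crawl poorly in darkness, although support comes from one strain and laboratories disagree. Whether these flies are impaired has to be measured.

Therefore film all three unlit groups together and calculate N − D and W − D. Estimate e from lit and unlit noncarriers. Accept a null when all three quantities are near zero. If dark carriers are slower than either reference, move to another line or acute silencing.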